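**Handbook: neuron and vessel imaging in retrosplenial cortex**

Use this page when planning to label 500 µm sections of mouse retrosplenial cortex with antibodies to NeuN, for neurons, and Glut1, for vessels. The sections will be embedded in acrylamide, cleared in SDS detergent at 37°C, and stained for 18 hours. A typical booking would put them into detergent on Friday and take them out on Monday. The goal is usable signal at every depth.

1. Book two days of clearing, such as Monday to Wednesday. In mouse cortex prepared this way, a third day makes both 18-hour stains shallower, while stopping at one day gives poorer NeuN labeling.
2. Clear matched spares for one, two and three days, because the effect varies from lab to lab.
3. Wash all sections for a day in phosphate-buffered saline with 0.2% Triton X-100. Heat them in it at 50°C for an hour, then stain at room temperature. Both temperature choices improve these labels.
4. Image the whole thickness at fixed settings, since similar surfaces can conceal different interiors.
5. Compare background-subtracted brightness and the depth where it halves. Depth alone can flatter a weakly bound antibody.

A trainee asks, "Can I count on two days being better with our antibodies?"

No, which is why you run the spares. If three days does equally well, keep the weekend booking. If it does worse, use the best shorter time that lets you see the center.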